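Dear colleague,

A strand-swapping reaction that DNA rules say will finish in a minute can take ten or more when the duplex contains PNA, a synthetic relative of DNA. Its tighter pairs are probably harder to break. The rules aren't faulty, but they have DNA's rates written into them. I thought of this on reading your proposal.

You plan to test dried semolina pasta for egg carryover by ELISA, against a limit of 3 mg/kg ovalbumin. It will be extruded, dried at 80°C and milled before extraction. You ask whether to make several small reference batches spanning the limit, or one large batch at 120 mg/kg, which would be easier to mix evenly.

The large batch would be your DNA: a convenient source of a number, to be used on something different. Such numbers make the new material look deceptively like the old. In baked cookies, ovalbumin recovery can go from about 80% in rich samples to 35–40% in trace ones, even while replicates agree. Since the cause is unknown, I can only suspect it in pasta. If it happens, you would report about half the egg present and clear lots that should be held.

Make the small batches, because only references around the limit can tell you the recovery there. Use a diluted egg premix to solve the mixing problem, aim for 0, 1.5, 3, 6 and 15 mg/kg by dried weight, and process them exactly like the product. Extract each several times beside your samples. If recovery is flat, one factor will serve over that range. If not, interpolate between the two nearest references.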